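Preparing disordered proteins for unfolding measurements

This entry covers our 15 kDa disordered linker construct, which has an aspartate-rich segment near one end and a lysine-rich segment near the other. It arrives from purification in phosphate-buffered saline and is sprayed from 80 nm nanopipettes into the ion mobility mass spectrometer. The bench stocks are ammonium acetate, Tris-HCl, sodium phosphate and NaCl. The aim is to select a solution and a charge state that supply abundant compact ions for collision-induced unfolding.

These spectra arise when a mixture of conformers is sprayed and kinetically trapped. Compact chains generally acquire few charges, and open chains acquire more. Salt screens attraction between opposite charges before spraying, so adding it can deplete compact ions, whatever slight tightening sodium adducts provide.

1. Mark the charged residues along each construct. Opposite blocks, as found here, predict expansion in salt.

2. Exchange into about 20 mM ammonium acetate, solubility permitting, and leave out NaCl. This step has the greatest influence. Rank alternatives by I = ½Σcᵢzᵢ², using every ion's concentration and charge, because volatile salts also screen. Thus 50 mM ammonium acetate with 10 mM NaCl has an ionic strength of 60 mM.

3. Assess other buffers individually, since the formula cannot rank different chemistries. Tris-HCl can compact a chain relative to ammonium acetate, while phosphate can loosen it.

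4. Acquire mobility for all charge states with one emitter size and unchanged, gentle source settings, so that only the solution varies.

5. Calculate P = Σwₖpₖ, where pₖ is the unit-area collision cross section distribution of charge state k and wₖ is its share of spectral intensity. Compare the mean and compact fraction of P between replicated conditions. Individual states conceal transfers of population.

6. Select an abundant, low-charge precursor and confirm its compactness by mobility, since charge alone is no guarantee.

7. Establish where any shift originates. Cross sections that stay steady across adduct counts, together with a similarly sized folded control that does not expand, point to solution. Slower NMR diffusion or coarse-grained simulations at several ionic strengths can add support.

Report relative changes in population only. The underlying evidence covers one protein and no unfolding curves, so run the controls for each new construct. Folding, dominant like-charge repulsion or specific metal binding can reverse the trend.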